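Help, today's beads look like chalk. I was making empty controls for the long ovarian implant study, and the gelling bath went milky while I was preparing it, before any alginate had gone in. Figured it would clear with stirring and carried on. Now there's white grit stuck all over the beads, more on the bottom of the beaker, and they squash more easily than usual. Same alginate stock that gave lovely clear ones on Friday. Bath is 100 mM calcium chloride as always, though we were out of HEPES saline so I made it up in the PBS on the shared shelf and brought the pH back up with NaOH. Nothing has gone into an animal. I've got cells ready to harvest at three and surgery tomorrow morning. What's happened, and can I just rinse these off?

Don't rinse them, remake them. The calcium reacted with the phosphate in the PBS, and the NaOH drove further precipitation. The grit is calcium phosphate, and the softness probably reflects lost calcium and a disrupted gel. Trapped crystals won't wash out and could provoke inflammation and fibrosis, spoiling your controls.

In clean glassware, make 100 mM calcium chloride (1.47 g of dihydrate per 100 mL) in borrowed HEPES saline, or substitute 10 mM MOPS at pH 7.4. Unbuffered saline also works for a short gelation. Check that it's clear, sterile filter it and test a few beads. Keep PBS out of the washes too.

Make enough for both the controls and the cell beads so they match. This should take about an hour, so your harvest and surgery can go ahead.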